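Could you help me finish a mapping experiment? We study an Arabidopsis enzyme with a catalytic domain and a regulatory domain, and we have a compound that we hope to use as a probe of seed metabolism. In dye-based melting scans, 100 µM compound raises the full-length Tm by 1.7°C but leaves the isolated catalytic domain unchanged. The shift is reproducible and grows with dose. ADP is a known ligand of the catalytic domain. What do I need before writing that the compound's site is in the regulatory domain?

You need a detergent comparison and independent evidence that binding saturates. Exposed hydrophobic surfaces bind many molecules weakly, so even a detergent can give a 1–2°C shift that vanishes with a domain. Such binding can also be reproducible and dose dependent.

1. Prepare both constructs at about 7.5 µM in matched buffer and DMSO. Melt each with vehicle, compound, ADP, and 100 µM CHAPS, which matches your compound and is well below the critical micelle concentration.

2. Add a run with compound plus saturating ADP. A shift beyond that of ADP alone suggests an interaction outside the nucleotide pocket, though not necessarily a specific one.

3. Calculate ΔTm = Tm(with additive) − Tm(matched reference), with uncertainty from replicates. If CHAPS mimics your compound across the constructs, the scans cannot establish a site.

4. Run surface plasmon resonance with twofold dilutions from about 200 µM, if solubility allows, using ADP as a positive control. Fit the response at concentration C to R = Rmax × C/(Kd + C). For one site, Rmax should not exceed the immobilized protein response times the compound-to-protein molecular weight ratio. No plateau and an excessive Rmax indicate nonspecific or very weak binding.

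5. Check stoichiometry by isothermal titration calorimetry, subtracting dilution heats. Featureless heats leave weak binding possible, since a sigmoidal curve needs protein well above Kd.

6. Name the regulatory domain only if binding saturates with plausible stoichiometry and the constructs agree. If the shift is detergent-like and binding never saturates, report a domain-dependent interaction with no evidence of a specific site over the tested range.

Findings differ between labs, and detergents can lower Tm as well as raise it, so measure the direction and size for your enzyme. A match with CHAPS would neither prove a shared mechanism nor rule out inhibition.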